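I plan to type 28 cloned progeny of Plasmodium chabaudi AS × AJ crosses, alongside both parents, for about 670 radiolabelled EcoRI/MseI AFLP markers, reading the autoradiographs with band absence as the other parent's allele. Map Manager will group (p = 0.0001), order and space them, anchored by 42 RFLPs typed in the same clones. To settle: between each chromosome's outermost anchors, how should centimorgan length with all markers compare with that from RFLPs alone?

True length between fixed anchors cannot depend on marker number, although dense markers will recover some double crossovers that the RFLPs miss. Scoring errors matter more here, because a faint or failed band becomes the other parent's allele. One isolated miscall usually creates two false crossovers, adding roughly 7 cM with 28 clones. Even 1% error across about 18,800 calls could add roughly 1,300 cM genome-wide, whereas 42 RFLPs accumulate little error. Stringent grouping will not prevent this. I should recheck single-marker double crossovers, score doubtful bands as missing and recalculate. Before that cleaning, the all-marker lengths should be substantially longer, with much of the excess probably artefactual.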